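Dear student,

An immunologist would readily take a mouse cell with a Rorc reporter and no T cell receptor stain for an innate lymphoid cell. Yet T cells carry that reporter too, and some display very little receptor. They are so numerous that those slipping through can dominate the count.

Something similar troubles people who find antigen-specific B cells with fluorescent bacterial sugars. Other B cells bind the probes, probably through a receptor for sialic acid, and demanding two probe colours doesn't remove them. The mechanisms differ, but each rule admits cells that its designers never considered. Now to your plan.

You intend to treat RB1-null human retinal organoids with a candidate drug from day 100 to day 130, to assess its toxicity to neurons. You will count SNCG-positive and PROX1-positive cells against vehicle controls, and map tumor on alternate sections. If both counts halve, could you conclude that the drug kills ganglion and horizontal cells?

You too are trusting a labelling rule among cells for which it wasn't devised. An abundant outsider that satisfies it will have its fate attributed to the intended population. Your equivalent of the T cell is the proliferating cone precursor, which stains for both SNCG and PROX1 in these organoids. It makes neurons look plentiful even when single-cell profiles show their share reduced. A drug that removed only tumor could therefore lower both counts, and you might abandon it for doing its job.

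Extra neuronal markers may be shared as well, and your alternate sections cannot identify individual cells. Put a cone marker beside each lineage marker, Ki67 and a nuclear stain. Start with RXRγ, moving to CRX or OTX2 if it excludes control neurons, and verify tumor labelling, since the scheme lacks benchmarking. Read each cell through a z-stack, and judge toxicity from lineage-positive, cone-negative cells per organoid.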